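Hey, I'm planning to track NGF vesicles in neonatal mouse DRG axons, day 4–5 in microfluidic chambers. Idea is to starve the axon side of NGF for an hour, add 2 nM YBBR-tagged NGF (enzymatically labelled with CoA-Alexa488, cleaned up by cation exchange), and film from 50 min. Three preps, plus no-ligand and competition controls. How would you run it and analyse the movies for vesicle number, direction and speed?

Labelled NGF differs from native NGF by a peptide tag, a linker and a negatively charged dye. To alter transport, these would have to change receptor binding or sorting appreciably. Alexa488 is hydrophilic, adds under 1 kDa per site to a dimer of over 26 kDa, and sits on the tag rather than on random lysines. After uptake it lies inside the vesicle, with the motors outside. A substantial dye effect on uptake or speed is therefore unlikely, although brightness sets which vesicles are detected.

The controls must also cancel the right background. No-ligand axons remain starved longer, but an extra hour or so should barely change their green autofluorescence. Competition with roughly 100-fold unlabelled NGF covers that difference and contains the same residual free dye, which should be scarce because anionic CoA-Alexa488 separates well on cation exchange.

The experiment can run as planned. Keep the soma reservoirs fuller to confine ligand to the axon side, hold at 37 °C, and image the microgrooves at a fixed position and matched times from 50 minutes. Start at about 5–10 frames per second for one to two minutes, with low, identical illumination. Set detection thresholds from the controls and trace kymographs. Report vesicles per 100 µm of axon in the first frames, flux per minute, and retrograde, anterograde and stationary fractions. Give run speed separately from net speed including pauses, summarised per preparation. Expect mainly retrograde, stop-and-go movement at roughly 1–2 µm/s during runs, with few moving spots in either control.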